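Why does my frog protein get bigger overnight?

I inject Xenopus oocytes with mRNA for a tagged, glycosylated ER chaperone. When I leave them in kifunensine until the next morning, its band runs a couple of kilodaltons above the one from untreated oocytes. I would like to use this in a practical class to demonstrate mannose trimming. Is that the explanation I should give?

Bands rise when either sugar or polypeptide is added, and an unremoved signal sequence (about 2–4 kDa) can weigh as much as the retained mannoses. EDEM1 illustrates the risk: its shift after prolonged kifunensine can survive N-glycan removal, perhaps through delayed signal cleavage. That cause is unconfirmed, and your chaperone may differ.

Before class, fully digest both denatured lysates with PNGase F and run them side by side, alongside undigested samples. If the difference vanishes, teach it as a glycan change. If it remains, mannose cannot explain all of it.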